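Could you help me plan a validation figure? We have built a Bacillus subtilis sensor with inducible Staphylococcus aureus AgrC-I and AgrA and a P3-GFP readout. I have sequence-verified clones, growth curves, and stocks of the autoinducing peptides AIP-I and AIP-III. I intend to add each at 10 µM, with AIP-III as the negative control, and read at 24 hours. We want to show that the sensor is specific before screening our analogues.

Your negative control is likely to light up. Although AIP-III inhibits AgrC-I in S. aureus, it gives about 70% of the cognate response in B. subtilis, so a correctly built sensor could look faulty. The cause is unsettled.

Order AIP-II for the specificity contrast, and show AIP-III as a native inhibitor that can activate in this host.

Check your range first with uninduced cells, induced vehicle and saturating AIP-I. Basal AgrA activity may leave just twofold between the last two. If so, test an AgrA-only strain and try less inducer, watching growth and inhibitor responses.

Using blank-corrected fluorescence per OD600 as F, plot (F_sample − F_vehicle)/(F_AIP-I − F_vehicle). Let the axis extend below zero, where AIP-II may fall. Few constructs have been characterized, so pilot this on yours.

When you screen, run every analogue both alone and against AIP-I. One that raises signal alone but lowers it in competition is a partial agonist in your sensor and may inhibit natively. Rank by titration, then use an S. aureus reporter before claiming any native direction or strength.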